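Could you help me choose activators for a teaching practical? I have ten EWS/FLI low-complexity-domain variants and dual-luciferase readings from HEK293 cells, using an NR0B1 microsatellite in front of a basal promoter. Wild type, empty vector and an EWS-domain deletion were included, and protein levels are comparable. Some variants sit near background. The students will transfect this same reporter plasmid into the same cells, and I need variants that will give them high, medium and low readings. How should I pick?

Readings like yours arise when the FLI portion binds the repeat and the EWS domain stimulates transcription from the adjacent basal promoter, with Renilla correcting for transfection. They can mislead when used to predict activity at natural promoters, where a seemingly dead variant may work well. That use calls for a native-promoter reporter alongside.

Your students, however, will use the very plasmid and cells you measured. No change of promoter context separates your screen from its purpose, so you can rank the variants directly.

1. Divide each firefly/Renilla ratio by the empty-vector ratio to obtain F.
2. Calculate relative activity as (F_variant − 1)/(F_wild-type − 1).
3. Choose one variant near wild type, one clearly intermediate and one within the deletion control's replicate range. Favor those with little scatter.
4. Repeat those three with the classroom reagents and timing to confirm that they stay well separated.

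Label the tubes as high, medium and low on this reporter. You need no further constructs for the practical.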